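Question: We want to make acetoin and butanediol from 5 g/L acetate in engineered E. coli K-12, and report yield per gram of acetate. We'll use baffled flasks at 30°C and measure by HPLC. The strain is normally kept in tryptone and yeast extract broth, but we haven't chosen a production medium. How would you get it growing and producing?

Best answer: Ask whether your medium would duplicate the thing you're testing, because an input that is already present leaves little for your addition to do. In fresh brain slices, a drug that pulls receptors into neurons can look weak, probably because cutting releases a natural peptide that has pulled many in already.

Your usual broth could similarly get ahead of acetate by supplying carbon for diols. In E. coli W, yeast extract can support growth while acetate adds almost no product. I'd suspect that in K-12 too, making a capable strain look useless. An acetate-free flask would diagnose this, but wouldn't cure it.

Borrow the recipe found for W: buffered mineral medium, vitamins and about 0.9 g/L aspartate, given once. Use an ldhA adhE deletion host if possible, even in baffled flasks. Wash the inoculum, try several aspartate doses including zero, each with and without acetate, and keep the lowest that preserves net production.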